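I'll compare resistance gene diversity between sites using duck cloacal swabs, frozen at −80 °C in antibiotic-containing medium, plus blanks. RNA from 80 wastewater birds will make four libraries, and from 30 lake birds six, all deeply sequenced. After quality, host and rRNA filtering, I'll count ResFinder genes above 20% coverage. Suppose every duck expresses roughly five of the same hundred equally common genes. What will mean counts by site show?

Since ducks at both sites express the same number of genes from the same set, the obvious expectation is equal mean counts.

However, each library counts every distinct gene found in any of its birds, and the pools differ in size, with 20 birds per wastewater library and five per lake library. A given gene has a 95% chance of being absent from one duck, so a pool of n independent birds should contain about 100 × (1 − 0.95ⁿ) genes. That gives roughly 64 for a wastewater pool and 23 for a lake pool. Deep sequencing will recover this difference faithfully, and equalising read numbers will not reliably remove it. Dividing by pool size overcorrects, giving about 3.2 and 4.5 genes per bird, because shared genes count only once.

The wastewater site will therefore appear nearly three times as diverse purely through pooling, although individual birds would average five genes at both sites. Use equal pools, such as five birds each (16 wastewater and six lake libraries), or test birds individually.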